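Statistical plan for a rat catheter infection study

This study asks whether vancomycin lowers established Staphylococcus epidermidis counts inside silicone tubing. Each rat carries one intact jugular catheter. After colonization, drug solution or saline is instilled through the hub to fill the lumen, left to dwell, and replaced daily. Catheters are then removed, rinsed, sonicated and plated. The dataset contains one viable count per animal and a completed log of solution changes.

Intact tubing can conceal antibiotic activity when it lies under the skin, where host material plugs a stagnant lumen and may exclude a systemically delivered drug. Such implants should be split and laid open side down. Here the drug is placed directly inside the lumen, so that barrier does not apply, and intact catheters are appropriate.

The standard analysis will proceed. We will convert each count to log10 CFU, subtract the vancomycin mean from the saline mean, and report the difference with a 95% confidence interval as the effect of lock therapy.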